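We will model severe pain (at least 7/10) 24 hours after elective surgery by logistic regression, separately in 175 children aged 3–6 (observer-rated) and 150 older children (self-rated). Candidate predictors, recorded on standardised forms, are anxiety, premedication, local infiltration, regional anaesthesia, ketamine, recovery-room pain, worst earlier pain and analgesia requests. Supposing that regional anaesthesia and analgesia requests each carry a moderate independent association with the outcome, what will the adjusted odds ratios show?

The first thing I'd weigh is overlap among your predictors. Children with more recovery-room pain tend to request more analgesia, and a regional block may reduce both. However, a multiple correlation of 0.5–0.6 between one predictor and the rest widens its standard error by only about 15–25%. Doubling it takes nearly 0.9. That seems unlikely here, since blocks depend largely on the procedure and anaesthetist, while requests also depend on temperament, parents and nurses. The two pain scores may overlap more, but that mainly affects their own coefficients.

The outcome also differs between your groups. An observer's 7 need not equal a child's 7, and an observer may count asking for analgesia as evidence of pain. That error wouldn't cancel, because it could strengthen the requests association only in the younger children. Fitting separate models keeps the scales apart, so this chiefly limits comparisons between ages.

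Precision depends mostly on the number of events. If roughly a quarter have severe pain, you will have about 40 events per model for eight predictors. For an exposure present in a third of children, I'd estimate a 95% interval extending roughly 2.5-fold either side of the odds ratio, with slight exaggeration of the estimate itself. That is enough to suggest direction, though not to guarantee significance.

Given your supposition, I'd expect both associations to show in the adjusted odds ratios, presumably below 1 for regional anaesthesia and above 1 for requests, without collinearity scrambling them. As a rough illustration, true values of 0.5 and 2 would come with intervals near 0.2–1.3 and 0.8–5, so either could miss significance in one group. Fit the models as planned, report variance inflation factors, and read the results as associations conditional on earlier pain. Significance in only one group would not establish an age difference.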